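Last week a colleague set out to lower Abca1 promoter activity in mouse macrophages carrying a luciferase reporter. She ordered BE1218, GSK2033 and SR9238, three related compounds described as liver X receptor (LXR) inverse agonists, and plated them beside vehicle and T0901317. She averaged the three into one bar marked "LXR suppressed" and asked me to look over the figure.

That bar may average opposite effects, because neither label nor scaffold fixes direction. On limited evidence, BE1218 partially activates an astrocytoma ABCA1 reporter, whereas the other two suppress it. Her macrophages need their own answer.

She should run separate concentration-response curves in those cells, starting at or below 1 µM, and calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Only compounds scoring negative beyond replicate error at her working concentration belong in that bar. Recruitment of the coactivator SRC1 to LXRβ can corroborate any positive score, but the cells decide the grouping.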